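Could the variable you are testing also be changing your probe?

Microscope users encounter this when they activate a light-sensitive protein near 440 nm. That illumination can temporarily reduce a luciferase sensor's cyan emission, possibly via the substrate, and the resulting colour shift passes for a cellular response.

Plate reader users encounter it with resazurin, a dye that living cells make fluorescent. In hormone-starved prostate cancer monolayers, anti-androgens appear to increase conversion per cell, so an inhibitor can seem to promote growth. Each time, a change in the probe is credited to the biology.

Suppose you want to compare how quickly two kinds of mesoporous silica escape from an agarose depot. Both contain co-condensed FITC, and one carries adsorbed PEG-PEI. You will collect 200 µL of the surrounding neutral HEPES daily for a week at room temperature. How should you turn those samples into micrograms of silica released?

Fluorescence is convenient, but what distinguishes your groups lies close enough to the dye to change the light obtained per microgram. The coating takes the place of the illumination or drug, and release is the process that gets blamed. With a single bare-particle curve, the coated formulation would seem trapped in the gel.

That direction has to be learned from the material. Although positive charge suggests a brighter dye, PEG-PEI dims it about 5- to 20-fold, possibly by retaining protons. Treat the range as a rough guide. A microscopist can change wavelength to spare the probe, but you need your coating, so free the dye after sampling.

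Start by reading both stocks at equal silica concentration with one gain. Prepare a standard series from each loading suspension in the release medium. Bring samples and standards to 1 M NaOH, rock overnight, and read at 490 nm excitation and 520 nm emission. Divide each blank-corrected reading by its own formulation's slope, remembering that the total includes any leaked dye.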